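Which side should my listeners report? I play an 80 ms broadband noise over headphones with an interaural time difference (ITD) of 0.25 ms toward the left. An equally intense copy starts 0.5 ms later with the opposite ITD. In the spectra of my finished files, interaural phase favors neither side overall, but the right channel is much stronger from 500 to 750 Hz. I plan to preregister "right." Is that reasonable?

Best answer: Preregister "left." Plot the level difference across your entire spectrum and you will see it alternate between ears, which appears to give little net pull. Meanwhile, the overlap favors the lead despite neutral long-term phase. Within each cochlear band, momentary ITDs tend toward the lead as the envelope rises, and listeners plausibly emphasize those moments, although that mechanism is unproven. Predict "right" if you shorten the delay to 0.25 ms, equal to your ITD. The level differences then agree across frequency and pull the image toward the lag.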